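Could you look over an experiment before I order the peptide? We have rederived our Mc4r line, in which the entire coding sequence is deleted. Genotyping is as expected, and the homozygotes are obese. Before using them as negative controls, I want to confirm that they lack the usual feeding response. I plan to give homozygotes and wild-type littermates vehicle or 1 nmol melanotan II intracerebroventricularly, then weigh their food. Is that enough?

Yes, your single strong dose suits this question. Such a dose misleads when an animal has a working but possibly less sensitive receptor, as a humanized line might, because abundant agonist can still produce a full response. In that case you would pair a barely effective dose of the natural agonist with one about five times higher. Your mice have no MC4R coding sequence, so there is no weakened receptor for the drug to push to its maximum.

Go ahead with vehicle and 1 nmol. Record baseline intake, randomize treatments, inject two hours before lights-off and measure consumption over five hours. Express intake relative to each animal's baseline, since the obese mice will probably eat more to begin with. Verify cannula placement so that a missed injection cannot pass for a missing response.

Test the genotype-by-treatment interaction. Expect clear suppression in littermates and little or none in homozygotes. Melanotan II also activates other melanocortin receptors, so a small residual effect would not by itself put the deletion in doubt.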